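Nerve recordings from inflated mouse colon are used to detect drugs that quiet sensory firing. Blockers of substance P seem inactive during short inflations but work during prolonged, forceful ones, probably because short ones release little of this peptide.

Likewise, oxygen withdrawal does little to serum-starved neuroblastoma cells supplied with glucose, yet injures those in serum, probably because their energy demand is higher. Both effects vanish from view when an accompanying challenge is absent.

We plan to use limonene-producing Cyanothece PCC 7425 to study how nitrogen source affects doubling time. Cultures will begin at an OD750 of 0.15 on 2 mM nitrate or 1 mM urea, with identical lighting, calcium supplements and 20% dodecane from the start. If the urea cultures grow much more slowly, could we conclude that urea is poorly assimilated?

An ingredient present in every flask need not act equally in all of them.

| Factor | Effect hidden | Effect exposed |
|---|---|---|
| Peptide blocker | Short inflation | Prolonged inflation |
| Oxygen withdrawal | No serum | Serum |
| Dodecane | Nitrate | Dilute urea culture |

The rows share a pattern, but the last one's mechanism is unknown. Solvent inhibition would be mistaken for poor assimilation.

Although nearly harmless on nitrate, early dodecane suppresses this strain's growth on urea, and reduces the limonene recovered despite trapping it sooner. Reassess tolerance in each medium with triplicates given immediate, delayed or no overlay. Take doubling times from the overlay-free flasks, since delay may not remove all inhibition. Where limonene must also be collected, let urea cultures grow for about 72 hours before adding dodecane.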